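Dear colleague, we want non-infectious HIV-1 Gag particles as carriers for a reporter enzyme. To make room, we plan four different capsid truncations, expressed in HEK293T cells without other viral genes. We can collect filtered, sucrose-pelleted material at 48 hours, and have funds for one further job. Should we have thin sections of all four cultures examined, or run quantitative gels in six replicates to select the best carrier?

The gels would assign a whole recovered fraction to one ingredient. Whenever other material is recovered with it, that ingredient is overestimated, and unequal contamination distorts comparisons. Silicone pollutant samplers have this trouble: they absorb contaminated fat from tissue, in amounts that vary among organs, so no shared correction works.

Your unwanted passenger would be Gag outside particles, probably aggregated on membrane fragments small enough to pass the filter. Each truncation might shed a different amount, and six replicates could confidently select one that builds no carriers. The evidence comes from a single deletion, so I can't say which of yours, if any, will behave this way.

Choose the sections. An assembly-defective mutant can produce a Coomassie-visible band without any recognizable particles, and it takes electron microscopy to show that the removed region is expendable. Fix cells at harvest from independent transfections, with full-length Gag and empty vector for comparison. Look for spherical buds and free, dense shells near 100 nm in diameter, as opposed to broad patches along the membrane. Then use pellet bands to compare yields only among the truncations that make particles.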